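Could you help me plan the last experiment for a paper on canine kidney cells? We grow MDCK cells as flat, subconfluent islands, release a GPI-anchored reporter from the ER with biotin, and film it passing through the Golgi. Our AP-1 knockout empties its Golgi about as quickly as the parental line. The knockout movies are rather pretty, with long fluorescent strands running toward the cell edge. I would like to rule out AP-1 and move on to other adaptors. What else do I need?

Those long strands deserve attention. After AP-1 loss, microtubule-dependent tubules can drain the Golgi of apparently unsorted cargo, so fluorescence may fall on schedule although sorting has failed.

Film both lines with and without 10 µM nocodazole, applied four hours before biotin and maintained throughout. Confirm that the stacks scatter and parental cells still export. Image for two hours, masking every stack with a Golgi marker, and measure arrival separately so that late delivery is not mistaken for slow exit. Fit the decline from the peak to F(t) = A·exp(−t/τ) + C. Across independent experiments, calculate τ(knockout)/τ(parental) for each condition. A larger ratio in nocodazole suggests that a bypass was hiding the defect.

With microtubules intact, count the strands and co-release the cation-dependent mannose 6-phosphate receptor. If cargoes that travel separately in parental cells share knockout tubules, suspect failed sorting.

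The evidence comes mainly from HeLa cells, so these comparisons must establish whether MDCK cells behave similarly. A nocodazole defect would show a role in microtubule-independent export, without measuring AP-1's share of normal traffic.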